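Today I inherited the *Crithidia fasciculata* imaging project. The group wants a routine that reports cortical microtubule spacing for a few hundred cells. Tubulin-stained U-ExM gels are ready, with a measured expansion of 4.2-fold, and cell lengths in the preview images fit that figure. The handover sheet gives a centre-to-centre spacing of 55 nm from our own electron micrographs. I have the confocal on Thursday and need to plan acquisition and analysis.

The arithmetic gives 55 × 4.2, or about 230 nm, but I can use that only to place a wide search. In *T. brucei*, corset microtubules end up about 300 nm apart, an apparent sixfold expansion, while the gel, cell length and round axonemes all suggest about 4.7. Composition probably affects how each structure swells. I can't borrow the sixfold figure either, since it rests on little data and the size and direction of any mismatch may differ here.

1. I will check that preparation was consistent. Adhering live cells flattens them, whereas fixing in solution largely preserves shape, and concentrated sucrose shrinks gels by about 10%.
2. I will image with a pinhole near 0.4 Airy units, 60 nm pixels and 100 nm z-steps, choosing about ten patches near the coverslip with microtubules parallel to the image plane. Unresolved bundles can't be measured this way.
3. For each patch, I will make an average-intensity projection of just that microtubule layer.
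4. I will compute the 2D Fourier transform and search perpendicular to the microtubules over 0.8–2 times the prediction, about 185–460 nm. This matters most, because a narrow search could miss the real peak and still return a plausible number.
5. I will record the dominant band's edges, converting with period = 1/frequency.
6. I will inverse-transform the band, then its complement. The stripes should appear in the first image and be mostly missing from the second.
7. I will centre the routine's window on the measured mean, leaving room for the differences between patches.

My report will give the period, the gel factor and the apparent local factor, which is period divided by 55 nm. I say "apparent" because shrinkage in our EM preparation would raise that ratio. Dividing my image distances by 4.2 would not reliably give native spacings.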